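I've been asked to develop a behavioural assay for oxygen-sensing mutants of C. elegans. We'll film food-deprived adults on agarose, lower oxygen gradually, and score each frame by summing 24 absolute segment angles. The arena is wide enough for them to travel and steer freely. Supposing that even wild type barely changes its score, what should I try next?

A steeper ramp is tempting, but first, what goes into that score? It merges two activities that needn't respond alike. Whenever I combine such things, a steady part waters down a changing one, and a contrary part subtracts from it. Cell biologists meet this when testing whether resting cells withstand stress better than dividing ones. Many of the dividing group enter rest after treatment and lift its average survival, so the protection looks slight.

My mixture is regular undulation plus turning, and in worms one tends to grow as the other shrinks. An animal could change its gait substantially at nearly constant total bending, and I'd discard a usable assay. Signed averages or phase tests could miss it too, if the change has no consistent side or phase.

So I'll reanalyse before refilming. I'll take principal components, or eigenworms, from pooled wild-type postures and use them for every strain. The posture rebuilt from the first two is undulation, and the whole remainder is turning. I'll sum absolute angles within each, keep only forward movement, and average the two amplitudes separately around the oxygen change, or around calcium peaks if we add imaging.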